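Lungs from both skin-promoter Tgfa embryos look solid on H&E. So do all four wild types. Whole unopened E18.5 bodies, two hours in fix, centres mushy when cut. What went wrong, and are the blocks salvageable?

The embryos were underfixed, and the lungs were probably also unexpanded. By E18.5 the skin is a barrier, so two hours leaves the centre unfixed and liable to process badly. Lungs that have never breathed also look dense, although small saccules should be visible. With wild types equally affected, you can't attribute this to Tgfa.

The blocks may be partly salvageable. Try one wild type first: melt it out, trim to the thorax, dewax in xylene, rehydrate, refix overnight and reprocess on a long cycle. That improves cutting but cannot reverse autolysis. Crisp nuclei and attached airway epithelium would justify rescuing the rest for gross architecture, though not for airspace measurements. If nuclei are smudged and epithelium has sloughed, start again.

For the next litter:

1. Deliver by caesarean and decapitate before breathing starts, so that all lungs are comparable. Keep tails for genotyping.
2. Remove the heart and lungs together, or open the chest widely. Fix some back skin flat on card too, since that is where the transgene should act.
3. Rock in 20 volumes of fresh 4% paraformaldehyde at 4°C, overnight for isolated lungs or 24 to 48 hours for opened trunks.
4. Wash, transfer to 70% ethanol and process, using an overnight schedule for trunks. Cut one control before committing the rest.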